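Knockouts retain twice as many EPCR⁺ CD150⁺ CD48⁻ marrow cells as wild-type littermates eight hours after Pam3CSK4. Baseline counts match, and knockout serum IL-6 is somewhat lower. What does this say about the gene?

So far, it says the gene affects how many cells still stain as HSCs after TLR1/2 stimulation. My first suspicion is that knockouts keep more EPCR on their surface, with little difference in actual stem cell number. HSCs turn down EPCR transcript and surface protein within hours of LPS, and ADAM17 can also shed the protein. Pam3CSK4 may well do the same, so check whether wild-type cells are dropping out of your gate while staying in the marrow.

Matching baselines argue against a larger starting pool, and eight hours is too short for quiescent HSCs to double. That leaves three main explanations:

- Knockout cells may change their markers less. Regate your existing files as lineage-negative c-Kit⁺ Sca-1⁺ CD150⁺ CD48⁻, if the panel allows, and compare absolute counts and EPCR intensity separately. Equal counts with dimmer wild-type EPCR support marker loss. Check for CD48 gain too, and compare counts with and without Sca-1, which inflammation can induce on progenitors.
- Fewer knockout cells may leave the marrow. Colony assays on blood and spleen will show differences in mobilization without depending on EPCR.
- Fewer knockout cells may die. Check annexin V or active caspase-3 at about four and eight hours, since dead cells are cleared quickly.

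The lower IL-6 hints that the gene promotes the overall response to Pam3CSK4, which could produce any of these. It doesn't establish that IL-6 is responsible or that the gene acts within HSCs. Measure TNF and IL-6 at about two hours, nearer their peaks. Mixed chimeras with equal parts knockout and congenic wild-type marrow would then test whether the difference persists in a shared environment.

I'd regate first, then repeat with 24- and 72-hour points to see whether EPCR staining recovers. Higher soluble EPCR in wild-type marrow fluid would fit shedding, although endothelium also contributes, and rescue of staining by an ADAM17 inhibitor would be stronger evidence. Negative results wouldn't exclude reduced expression, so also measure the EPCR transcript, Procr, in HSCs sorted without EPCR. Before claiming that the gene controls HSC loss, competitively transplant equal femur fractions of unsorted marrow, because sorting on EPCR would carry the same bias into the transplant.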